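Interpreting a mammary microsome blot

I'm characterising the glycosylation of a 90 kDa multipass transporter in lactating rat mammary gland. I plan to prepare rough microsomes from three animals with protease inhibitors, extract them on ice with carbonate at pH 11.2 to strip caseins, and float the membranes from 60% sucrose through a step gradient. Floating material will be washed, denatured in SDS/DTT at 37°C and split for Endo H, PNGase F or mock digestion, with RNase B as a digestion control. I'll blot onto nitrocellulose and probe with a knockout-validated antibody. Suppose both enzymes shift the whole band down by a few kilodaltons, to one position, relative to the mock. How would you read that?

PNGase F removes essentially all mammalian N-glycans, whereas Endo H removes only high-mannose and hybrid chains. Matching shifts therefore suggest that no detectable complex chains are present, provided the preparation has not created that pattern.

Carbonate could affect more than the caseins, since alkali can release O-linked sugars. However, pH 11.2 on ice is mild for that reaction, and it cannot turn complex N-glycans into Endo H substrates. It also opens vesicles and strips ribosomes, making the membranes lighter, but a multipass protein should stay embedded and float with them. Sucrose is non-reducing and is washed away, so glycation or interference with digestion is unlikely.

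SDS can inhibit PNGase F, but inhibition would leave an unshifted or partly shifted band. Complete conversion, supported by RNase B, argues against it. Proteolysis during incubation is also a poor explanation, because the mock shares that incubation and two different enzymes give the same endpoint. Denaturing at 37°C limits the aggregation that boiling causes in transporters, and knockout validation makes a cross-reacting milk protein improbable. The single sugar that Endo H leaves at each site adds roughly 0.2 kDa, too little to resolve at this size.

The fractionation does set the scope of the result. Rough microsomes are enriched for endoplasmic reticulum, where glycans have generally not undergone Golgi processing. A mature population at the cell surface could be largely absent from this sample, so the blot cannot distinguish permanent residents from newly made molecules awaiting export.

With good confidence, the transporter recovered in these rough microsomes is N-glycosylated, and its detectable chains are Endo H-sensitive, most likely high-mannose, as expected for an endoplasmic reticulum pool. The shift suggests roughly one to three chains. The risk of a preparation artefact is low, and the experiment can go ahead as planned.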